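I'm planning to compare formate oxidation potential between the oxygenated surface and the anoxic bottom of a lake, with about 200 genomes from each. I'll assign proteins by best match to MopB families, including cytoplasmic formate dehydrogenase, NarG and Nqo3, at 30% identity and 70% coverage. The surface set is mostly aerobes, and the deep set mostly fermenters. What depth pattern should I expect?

Your comparison infers catalysis from whole-protein similarity, in two groups that may carry different numbers of noncatalytic relatives. Losing a cofactor-binding residue hardly changes a match score, so such relatives get counted as enzymes, and whichever group has more of them gains the most.

Here the relative is Nqo3/NuoG of complex I, which can match formate dehydrogenase best even when its own family is on offer. Complex I is common in aerobes, so I suspect your surface count will be the more inflated. That could create a surface enrichment or conceal a deep one. The true pattern can't be forecast from these labels.

Before comparing depths, check the metal ligand in every hit, including the strongest. Align them with characterized enzymes and NuoG, and use a solved enzyme structure to find the right column. Keep those with cysteine or selenocysteine, drop well-aligned ones without either, and list doubtful ones as unresolved. Recount carrier genomes in each layer, with and without the unresolved hits, and give the excluded fraction separately for each depth. If my suspicion is right, it should be larger at the surface.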